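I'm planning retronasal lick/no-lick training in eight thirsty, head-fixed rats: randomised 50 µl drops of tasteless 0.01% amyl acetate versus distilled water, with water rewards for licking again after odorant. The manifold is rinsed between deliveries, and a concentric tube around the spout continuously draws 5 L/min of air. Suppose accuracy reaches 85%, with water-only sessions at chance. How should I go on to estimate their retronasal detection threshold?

Keep the same task and lower the concentration in half-log or tenfold steps until performance reaches chance. Once you have bracketed that range, interleave five or six concentrations with an equal total number of water trials, keeping some 0.01% trials to maintain motivation. Aim for roughly 100 trials per concentration per rat, spread over several days, using fresh dilutions in capped glass and dropping trials after the rat is sated.

Fit each rat's accuracy against log concentration, with a 50% floor and a fitted ceiling. Take the midpoint as threshold, about 68% if the ceiling is 85%, and check it against d′ = 1. Report the geometric mean and spread across the eight rats as concentration in the liquid.

Fitting the ceiling stops lapses from being counted as poor sensitivity, and d′ separates detection from a thirsty rat's bias towards licking. Your water-only sessions already argue against valve or timing cues.

Could the rats simply be sniffing the drop? Enough vapour would have to reach their nostrils against the suction. Your 5 L/min is roughly twenty times a rat's resting ventilation and draws air inward around the spout, right where the drop and open mouth are. The drop is also small and quickly consumed, and any escaping trace shrinks with each dilution. Vapour inside the mouth, meanwhile, has a sheltered route through the nasopharynx, so it is reasonable to treat your estimate as a retronasal threshold.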